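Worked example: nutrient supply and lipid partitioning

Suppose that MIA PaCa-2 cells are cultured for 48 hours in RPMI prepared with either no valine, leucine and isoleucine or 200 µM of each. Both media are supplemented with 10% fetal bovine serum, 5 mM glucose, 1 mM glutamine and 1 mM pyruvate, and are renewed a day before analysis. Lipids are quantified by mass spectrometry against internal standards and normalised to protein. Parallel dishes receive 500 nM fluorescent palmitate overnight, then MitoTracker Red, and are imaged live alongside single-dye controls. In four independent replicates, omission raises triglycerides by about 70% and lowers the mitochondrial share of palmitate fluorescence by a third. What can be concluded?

The amino acids have a second source in the serum. If undialysed, it supplies very roughly 15 to 35 µM of each, replenished at the medium change, so omission means severe restriction. Could that cause general collapse? Slower growth is likely, but glucose, glutamine and pyruvate remain available, and extensive death within 48 hours is unlikely. Detached cells are largely left behind at medium changes, while widespread depolarisation would show as weak, diffuse MitoTracker staining. Milder stress may be part of the response without invalidating it.

Fatty acids from serum or synthesis can enter membranes, be oxidised or be stored as triglyceride. Internal standards correct for extraction and ionisation losses, leaving the protein denominator as the main concern. Protein per cell would have to fall by about 41% to create a 70% rise with no extra triglyceride per cell. Restriction slows division as well as protein synthesis, so smaller cells could inflate the figure but are unlikely to explain all of it.

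The fluorescent palmitate can stay on albumin and be washed away, or enter cells and be incorporated into membranes and droplets. After a night, much of it will be esterified, and the microscope follows the dye in whatever molecule retains it. Single-dye controls address bleed-through, but the mitochondrial share is still a ratio. It would fall by a third if mitochondrial signal stayed constant while accumulation elsewhere raised the total by half, which is plausible given the triglyceride rise. It therefore describes distribution and gives no rate of import or oxidation.

The supported conclusion is that branched-chain amino acid restriction raises triglyceride per unit protein and shifts the relative distribution of fatty acid label away from mitochondria. Together, these results are consistent with partitioning towards storage. A further claim that oxidation falls would need a flux measurement with isotopically labelled palmitate.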